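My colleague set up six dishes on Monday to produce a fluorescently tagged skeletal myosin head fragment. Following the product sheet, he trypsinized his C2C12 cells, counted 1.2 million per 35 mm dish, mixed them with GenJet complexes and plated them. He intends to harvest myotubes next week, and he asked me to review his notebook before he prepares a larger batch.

The cells were detached when they met the reagent. That treatment undermines differentiation and expression, and plating more cells won't rescue it.

He should restart with attached myoblasts near 95% confluence. For each dish, he should preincubate 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes, then add this to cells bathed in only 200 µL of the same medium. They need 20 minutes at 37°C, followed by 3.5 hours with 2 mL growth medium added. He can then wash them and apply differentiation medium.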